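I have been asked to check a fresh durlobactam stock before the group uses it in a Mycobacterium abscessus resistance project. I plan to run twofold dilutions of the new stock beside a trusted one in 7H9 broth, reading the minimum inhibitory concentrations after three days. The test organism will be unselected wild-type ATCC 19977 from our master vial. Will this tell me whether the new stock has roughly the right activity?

Broth does mislead when the question is acquired durlobactam resistance. A derivative lacking PonA1 rises more than sixteenfold on 7H10 agar at five days while barely moving in three-day broth. My organism, however, is the unselected wild type, so there is no acquired resistance to overlook. Its MIC is about 4 mg/L in broth and 8 mg/L on agar, only one dilution apart. I'll run the broth test as planned, with drug-free growth controls, and accept the new stock if it falls within one dilution of the trusted one.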